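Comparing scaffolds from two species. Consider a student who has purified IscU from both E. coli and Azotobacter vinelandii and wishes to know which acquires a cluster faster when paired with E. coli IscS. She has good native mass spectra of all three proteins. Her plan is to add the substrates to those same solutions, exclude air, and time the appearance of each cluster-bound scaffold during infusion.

A quick experiment could wrongly declare the scaffolds equally slow. Native spectra are ordinarily collected in ammonium acetate, which inhibits IscS-driven assembly and may hide differences behind a shared shortage of sulfur. The appropriate medium is 200 mM ammonium formate at pH 8.0. Because this too falls short of Tris/NaCl, the student should first measure each scaffold's anaerobic absorbance rise at 456 nm in both media. The ratio of initial slopes estimates the remaining inhibition. If the ranking holds, and the MS curves follow the optical ones, she may report a comparison valid in formate.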